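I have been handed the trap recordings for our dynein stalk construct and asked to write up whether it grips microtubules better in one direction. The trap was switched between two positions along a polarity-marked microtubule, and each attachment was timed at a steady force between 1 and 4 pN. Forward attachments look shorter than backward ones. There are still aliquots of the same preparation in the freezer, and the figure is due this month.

A quick write-up would credit the protein with an asymmetry that the jumps may have created, possibly through their loading spike. That effect is known from just one fragment, so I need to check ours. Dropping early releases cannot undo an altered bond. I will thaw an aliquot, fix the trap, and sweep the stage at 5–6 pN/s, keeping attachments that start unloaded. For each direction, I will calculate release rate as measured loading rate times rupture-force density divided by surviving fraction. If the jump rates disagree, I will call the asymmetry protocol dependent.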